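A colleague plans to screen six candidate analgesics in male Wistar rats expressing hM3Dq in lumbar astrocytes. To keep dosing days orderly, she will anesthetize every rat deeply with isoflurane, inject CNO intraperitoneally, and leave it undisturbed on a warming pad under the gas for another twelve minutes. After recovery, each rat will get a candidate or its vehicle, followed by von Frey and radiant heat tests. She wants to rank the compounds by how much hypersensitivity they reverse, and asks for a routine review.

Most people would first check that every group gets the same anesthetic exposure and is fully awake before testing. Her plan can pass both checks and still leave the compounds with nothing to reverse. CNO produces mechanical hypersensitivity in these rats when given awake, but given to untouched animals under brief, deep isoflurane, it leaves later thresholds unchanged. The anesthetic may remove touch and movement that are needed during activation, or it may dampen the signaling itself. A good analgesic would look useless in such a screen, and equal anesthesia across groups would not rescue it.

The review recommends the following procedure.

1. Accustom the rats to handling and to the testing enclosures, and measure baseline von Frey thresholds.
2. Inject CNO at 3 mg/kg intraperitoneally with the rats awake, and return them to cages where they can move freely. This change matters more than all the others.
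3. Give control-vector rats the same CNO dose, so that effects of CNO itself can be told apart from astrocyte activation.
4. At about 1.5 hours, confirm that thresholds have fallen from baseline in the hM3Dq rats relative to those controls.
5. Give each candidate or its vehicle by random assignment, without anesthesia, timed to be active at a blinded test at about 4.5 hours. Rank candidates against the vehicle group at that time.
6. Retest at about 24 and 48 hours to follow recovery. The hypersensitivity resolves by itself in about two days, so a normal threshold at the end earns a compound no credit.
7. Drop radiant heat as a screening endpoint, because this activation does not shift heat thresholds even with awake dosing.

Keeping the isoflurane would require a pilot showing that hypersensitivity survives it, with both vectors dosed awake or anesthetized and tested at about 1.5 and 4.5 hours. Her only reason for it is convenience, so the screen should go ahead with awake injections.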